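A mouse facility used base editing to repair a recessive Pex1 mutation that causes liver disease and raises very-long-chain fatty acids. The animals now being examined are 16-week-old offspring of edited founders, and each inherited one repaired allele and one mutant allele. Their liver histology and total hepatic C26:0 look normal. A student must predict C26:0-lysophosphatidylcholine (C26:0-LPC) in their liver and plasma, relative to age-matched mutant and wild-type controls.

**What is the usual prediction, and when does it fail?** One expects all accumulated lipids to normalize together. After liver-only correction, however, C26:0-LPC can stay high for months, even in liver, because its sources and turnover differ from those of total C26:0.

**Does that concern apply here?** It does not. These mice inherited the repair, so every tissue has had functional peroxisomes throughout development, and no excess ever accumulated.

**What should the student predict?** C26:0-LPC should be near wild type in both liver and plasma, as in ordinary healthy carriers.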